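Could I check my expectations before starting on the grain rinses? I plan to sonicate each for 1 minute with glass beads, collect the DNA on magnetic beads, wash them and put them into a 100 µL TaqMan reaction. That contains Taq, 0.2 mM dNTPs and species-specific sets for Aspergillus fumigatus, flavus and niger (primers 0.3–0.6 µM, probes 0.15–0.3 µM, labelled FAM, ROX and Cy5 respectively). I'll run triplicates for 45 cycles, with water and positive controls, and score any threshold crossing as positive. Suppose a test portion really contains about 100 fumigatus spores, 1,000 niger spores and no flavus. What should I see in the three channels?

Let's start with what reaches the tube. Conidia are tough, but sonication with glass beads is a sensible way to crack them. Even if we recover only a tenth of the DNA, we have roughly 10 fumigatus genomes and 100 niger genomes, or a third of that if one extract is split across the triplicates. With the usual ribosomal targets, each genome supplies dozens of copies, so we have room to spare. Only poor recovery combined with a single-copy target would bring us near dropout.

Could niger use up the shared reagents before fumigatus appears? A tenfold excess puts it only about 3.3 cycles ahead, so when fumigatus crosses threshold, niger is just a few cycles past its own crossing and generally short of plateau. Let's also budget the nucleotides. If niger turned all of its 0.6 µM primers into a product of roughly 100 base pairs, it would consume about 120 µM, against 800 µM available at 0.2 mM each. Competition for Taq might lower the late FAM plateau, but we would typically need a hundredfold to thousandfold imbalance to lose the signal.

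Now let's look at the empty channel, since any crossing counts. Primer dimers may form over 45 cycles, but they won't ordinarily cleave the flavus probe, and these three dyes separate well on a calibrated instrument. We just need ROX set as a reporter, with no ROX passive reference in the mix.

So we should see FAM positive for fumigatus, Cy5 positive for niger, and ROX flat for flavus across the triplicates. Cy5 should cross first, with FAM roughly three to four cycles later, although differences in lysis, target copy number and thresholds can shift that gap. With the water flat and the positive controls amplifying, we can score the portion as containing fumigatus and niger, with flavus not detected.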